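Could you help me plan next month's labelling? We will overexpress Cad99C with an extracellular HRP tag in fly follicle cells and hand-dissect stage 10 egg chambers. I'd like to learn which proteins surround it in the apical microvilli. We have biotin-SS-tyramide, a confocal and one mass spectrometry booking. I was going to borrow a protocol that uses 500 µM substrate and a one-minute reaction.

Plan around 10 µM instead. The borrowed conditions label mainly the basement membrane even when the bait is apical, so your booking could be spent on proteins from the opposite side of the epithelium.

1. Incubate the chambers with 10 µM substrate for 30 minutes. Add hydrogen peroxide to 1 mM and quench a minute later. This is known to localise the label to apical baits in dissected chambers.
2. On the pilot day, also try 500 µM for just 15 seconds, which likewise gives predominantly apical signal. Add one-minute samples at 500 and 50 µM for reference, expecting both to be too strong.
3. Omit enzyme from one control and substrate from another. Deal with any staining there before proceeding.
4. Co-stain Cad99C and biotin, and collect unsaturated images across the full cell height, including the matrix. A thin apical line above a bright basal one is a fail.

If nothing passes, go gentler or look for stray HRP. Spend the booking on a condition where apical biotin dominates.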